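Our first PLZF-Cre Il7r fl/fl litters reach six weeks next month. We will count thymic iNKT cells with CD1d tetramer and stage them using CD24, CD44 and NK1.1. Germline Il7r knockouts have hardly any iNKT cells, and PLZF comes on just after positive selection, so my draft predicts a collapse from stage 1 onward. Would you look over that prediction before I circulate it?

Base it on when IL-7Rα disappears. Excision can trail PLZF expression by several stages, miss cells and leave existing receptor behind, so normal counts are quite possible.

In a pilot, measure deletion at each stage with an allele-linked reporter or sorted-cell genotyping. Divide the receptor fluorescence of deleted cells by that of same-stage controls, subtracting background from both. Keep your prediction only if most cells lose the protein before the step requiring it, as could happen with quick excision and turnover. If receptor lingers, normal counts show only that partial loss is tolerated.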